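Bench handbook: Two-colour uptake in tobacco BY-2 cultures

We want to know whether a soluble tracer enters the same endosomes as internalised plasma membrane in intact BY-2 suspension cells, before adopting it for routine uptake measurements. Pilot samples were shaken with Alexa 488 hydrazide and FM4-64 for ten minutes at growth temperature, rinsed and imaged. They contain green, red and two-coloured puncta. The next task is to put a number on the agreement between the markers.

Load both dyes together on ice, starting with 45 minutes, before allowing any uptake. The wall may pass them at different rates, so a brief warm pulse can create single-coloured endosomes even when the markers share a route. The conditions below come from Chara and need adjusting for BY-2.

1. Confirm that cells resume streaming and uptake after chilling, because cold injury would distort the result. BY-2 cells have no chloroplast layer, so they need no viewing window.
2. Chill cells in culture medium for ten minutes to halt endocytosis.
3. Add 2 mM Alexa 488 hydrazide with 10 µM FM4-64 and hold on ice for 45 minutes. This is the decisive step, as it lets both diffuse to the membrane. Withholding either until warming loses the benefit.
4. Wash in ice-cold dye-free medium, initially for ten minutes, to reduce background. Inspect a sample immediately. Wall fluorescence is expected, but cytoplasmic puncta suggest that uptake was not stopped.
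5. Chase for about 40 minutes at room temperature to let endosomes fill. Chase a warm-loaded sample equally long, since overlap may change with time.
6. Scan quickly, so that one moving endosome does not appear as two separate spots.
7. Calculate double-labelled puncta divided by all Alexa-positive puncta for each cell. Report intensity correlation separately, because dyes can share a compartment in varying proportions.
8. Compare the treatments. A mismatch largely removed by cold loading is probably a staining or detection effect. If it remains, extend cold loading until overlap plateaus and check each channel's detection limit before proposing separate routes.

Wall retention is a likely explanation with little direct support, and this comparison changes loading time as well as temperature. Some real sorting may remain. Do not apply the wall argument to protoplasts made from these cultures.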